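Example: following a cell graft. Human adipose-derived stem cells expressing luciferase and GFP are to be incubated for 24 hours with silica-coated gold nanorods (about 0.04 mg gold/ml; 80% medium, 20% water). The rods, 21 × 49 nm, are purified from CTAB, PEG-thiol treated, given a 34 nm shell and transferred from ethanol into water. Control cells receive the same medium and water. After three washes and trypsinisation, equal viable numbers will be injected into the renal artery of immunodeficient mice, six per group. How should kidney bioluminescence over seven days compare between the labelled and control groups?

Bioluminescence reports living, luciferase-expressing cells supplied with luciferin, oxygen and ATP, scaled by how much light escapes the animal. Gold produces no such light, and rods released from dead cells or taken up by macrophages cannot sustain the signal. A difference between groups would require the label to alter either cell fate or light escape.

The rods could impair the cells' proliferation or differentiation. However, the main toxic ingredient, CTAB, has been removed and displaced, the gold is enclosed in silica, and the ethanol has been exchanged for water. The dose is moderate, the hypotonic medium is shared by the controls, and equal viable numbers are injected. Moreover, the first week after arterial delivery is governed mainly by lodging, clearance and cell death, with little contribution from division or differentiation. Substantial injury would be needed to shift that course, and it is unlikely with this preparation.

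The rods could also absorb emitted light, since their aspect ratio of about 2.3 places their resonance in the red, overlapping firefly luciferase emission. As a rough estimate, ten thousand rods per cell would present a few tens of square micrometres of absorbing area, against a cell cross-section of a few hundred. That suggests dimming of around ten percent, or more with heavy loading, whereas delivery and tissue attenuation can readily vary twofold between mice. It would also mostly act as a constant factor, leaving the time course intact. Comparing light per cell before injection would reveal any offset.

Kidney bioluminescence should therefore be similar in the two groups, strongest on the day of injection and falling substantially over the following days, probably to low or near-background levels by day seven. Any optical dimming will probably lie within the scatter between animals. Matching curves would indicate that labelling does not grossly alter graft retention or survival, while rod uptake itself needs separate confirmation, because cells that took up none would match too.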